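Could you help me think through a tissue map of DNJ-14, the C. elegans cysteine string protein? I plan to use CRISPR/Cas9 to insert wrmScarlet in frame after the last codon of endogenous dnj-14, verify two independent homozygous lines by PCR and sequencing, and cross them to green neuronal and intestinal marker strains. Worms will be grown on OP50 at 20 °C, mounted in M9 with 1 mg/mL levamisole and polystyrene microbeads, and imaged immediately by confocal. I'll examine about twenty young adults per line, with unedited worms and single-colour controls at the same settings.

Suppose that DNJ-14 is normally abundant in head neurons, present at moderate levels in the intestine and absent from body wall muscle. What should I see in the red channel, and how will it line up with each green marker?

An endogenous C-terminal fusion keeps the native promoter and reports where the protein accumulates, provided the tag is tolerated. Cysteine string proteins attach to membranes through palmitoylation of an internal cysteine string, and their J domain lies towards the N terminus. Neither depends on a free C terminus, so cleavage of the tag during maturation or gross mistargeting is unlikely. A subtle effect on function would hardly change which tissues are labelled.

Intestinal autofluorescence deserves more attention, because gut granules could be mistaken for moderate expression. However, this background is much weaker in red than in blue or green, and it is modest in young adults. The unedited worms will show its size, while the single-colour controls will reveal any bleed-through from bright green markers. It would obscure the result only if the fusion were very faint.

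The red channel should therefore show strong signal in head neurons, probably brightest in the synapse-rich nerve ring, weaker signal above background in the intestine, and nothing above background in body wall muscle. Red will coincide with the neuronal marker in the head and with the intestinal marker along the gut, and each cross will leave the other tissue red only. Overlap will be by cell rather than by pixel, since membrane-associated DNJ-14 may look punctate beside a cytosolic or nuclear green marker. Any red puncta alongside muscle are likely to be motor neuron terminals, which confocal sections and the neuronal marker should help distinguish.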